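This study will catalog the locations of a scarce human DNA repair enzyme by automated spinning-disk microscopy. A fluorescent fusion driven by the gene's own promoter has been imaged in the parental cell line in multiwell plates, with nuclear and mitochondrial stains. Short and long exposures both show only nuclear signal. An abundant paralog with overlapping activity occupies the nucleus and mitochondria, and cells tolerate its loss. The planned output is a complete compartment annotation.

A hasty annotation of "nucleus only" would treat a failure to detect the enzyme as proof of absence. An abundant, redundant paralog can keep a second pool out of view even at long exposures.

**Primary comparison.** We will image the same native-promoter fusion in parental cells and a verified paralog knockout, on shared plates with identical settings chosen for faint mitochondrial signal.

**Secondary comparison.** Parental cells will also receive a strong-promoter fusion to test whether abundance limits detection.

**Scoring.** Stain-only wells will define background for each genotype, and the tagged paralog will serve as the positive control. We will score individual planes, because projections can create false overlap, and report the fraction of positive cells per transfection.

**Interpretation.** Signal in both test conditions will support mitochondrial targeting without establishing the amount in parental cells. Signal confined to overexpression will remain provisional.

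**Checks.** Support for this design is qualitative and comes from plants, so we will test whether restoring the paralog reverses any change. We will also measure the enzyme's transcript for compensatory induction.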